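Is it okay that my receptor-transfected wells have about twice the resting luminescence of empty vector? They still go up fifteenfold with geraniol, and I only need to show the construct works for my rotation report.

Yes, that's fine. Many odorant receptors have some activity without ligand, which raises resting cAMP, and twice the empty vector level is unremarkable. A fifteenfold rise with geraniol shows that you have plenty of dynamic range left. Provided the empty vector wells stay roughly flat with the same geraniol dose, you have shown that the construct works and there is nothing to fix.

If you haven't yet given geraniol to the vector wells, that is the one control worth adding, since it shows that the response depends on your receptor. Run receptor and empty vector, each with geraniol and vehicle, in triplicate on one plate. A dose-response curve is a nice extra if you have time, but your claim doesn't need it.

For the report, divide each well's response by its own resting signal and plot those four conditions with the individual points visible. Say whether you used the peak or a fixed time point, and whether the replicates are wells or separate transfections. Make the denominator clear too, because fifteenfold over the receptor's own baseline would be about thirtyfold over the vector baseline.

You could write, "Receptor-transfected cells showed approximately twofold higher basal luminescence than empty vector controls, consistent with modest constitutive activity, and geraniol increased the signal approximately fifteenfold over baseline." Keep the words "consistent with", since small differences in sensor expression or cell number can also shift resting counts.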